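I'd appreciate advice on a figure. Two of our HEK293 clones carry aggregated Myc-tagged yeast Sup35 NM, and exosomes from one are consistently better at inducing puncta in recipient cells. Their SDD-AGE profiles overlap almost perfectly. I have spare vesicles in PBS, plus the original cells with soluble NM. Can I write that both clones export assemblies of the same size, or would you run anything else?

Hold that sentence, because SDD-AGE can miss large differences in small or SDS-sensitive oligomers. Match your intact exosomes for NM and, before any detergent, treat them with 0.005% fresh glutaraldehyde for 15 minutes at 37°C. Quench with Tris, run SDS-PAGE, and blot the entire gel for Myc. Compare the proportions of monomer, oligomer bands, and larger multimers. Treat exosomes and lysate from your original cells identically. Those exosomes may smear even when the lysate shows only monomer, so smearing by itself is no proof of aggregates.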